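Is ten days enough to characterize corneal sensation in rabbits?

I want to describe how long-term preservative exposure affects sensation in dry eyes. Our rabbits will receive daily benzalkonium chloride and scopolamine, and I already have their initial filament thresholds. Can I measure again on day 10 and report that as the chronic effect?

Best answer: That reading could point the wrong way. Guinea pigs on 0.2% benzalkonium chloride plus scopolamine are nearly numb around day 10, yet hypersensitive by day 21 while still being dosed. Early numbness therefore need not mean lasting denervation.

That evidence is limited and may not transfer to rabbits. Run a pilot with uninterrupted dosing for at least three weeks, with saline controls, veterinary monitoring and humane endpoints. Repeat filament and slit-lamp examinations throughout, and judge the chronic effect only after any edema and ulcers have largely resolved.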